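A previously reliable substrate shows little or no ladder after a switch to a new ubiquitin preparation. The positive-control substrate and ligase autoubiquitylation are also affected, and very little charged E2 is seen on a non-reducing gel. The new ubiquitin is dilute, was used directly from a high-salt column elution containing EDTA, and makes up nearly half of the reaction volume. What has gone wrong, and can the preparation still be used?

Most likely, EDTA carried in with the ubiquitin is chelating the magnesium that E1 needs, and the preparation should be usable after buffer exchange. Poor E2 charging places the fault upstream of the ligase, which explains why every substrate is affected.

There are three causes to consider, in this order:

- EDTA has removed the free magnesium. For example, 10 mM in the eluate gives nearly 5 mM in the reaction, enough to bind almost all the magnesium in a typical assay. Adding MgCl2 to 5 mM above the final EDTA concentration corrects this.
- Salt is inhibiting ubiquitin activation and transfer. This becomes the main suspect if the eluate contains only about 1 mM EDTA. Aim for 50 to 150 mM final NaCl.
- There is too little usable ubiquitin. It absorbs weakly at 280 nm and responds poorly in Bradford assays, so compare it with a known stock on a Coomassie gel.

Dialyse into 25 mM HEPES pH 7.5 and 50 to 100 mM NaCl, using a membrane with a cutoff of 3.5 kDa or less and two buffer changes. A desalting column suitable for an 8.6 kDa protein is quicker. Then concentrate with a 3 kDa filter until the ubiquitin makes up no more than a tenth of the reaction, keeping the flow-through until you have checked recovery.

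To distinguish the causes, run five-minute E2 charging reactions with old ubiquitin, old ubiquitin plus the equivalent volume of elution buffer, new ubiquitin, new ubiquitin plus extra magnesium, and exchanged new ubiquitin. Stop them in non-reducing sample buffer. Inhibition by elution buffer alone confirms carryover. Rescue by magnesium implicates EDTA, while rescue only after exchange points to salt.

If the exchanged material still fails at a matched concentration, check its intact mass. Ubiquitin with a clipped or blocked C terminus cannot be activated, and in that case you should make or buy a fresh batch.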